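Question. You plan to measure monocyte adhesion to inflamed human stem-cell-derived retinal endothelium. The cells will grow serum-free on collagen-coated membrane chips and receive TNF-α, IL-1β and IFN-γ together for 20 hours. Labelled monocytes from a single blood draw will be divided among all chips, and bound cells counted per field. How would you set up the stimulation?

Model answer. Donor variation is the obvious concern, but one blood draw supplies every chip. The harder matter is that a long treatment, of a strength yet to be chosen, acts on the very cells that the assay needs. Harm builds with dose and time, and can be scored as biology. In cultured sensory neurons, a protein fragment used to displace a scaffold protein reduces survival over days, so dying neurons inflate the apparent block to axon regrowth.

Here, lost endothelium would expose the coating. Monocytes sticking to it would exaggerate activation, while fewer endothelial binding sites could conceal it.

Related brain endothelium (EECM-BMEC-like cells) on serum-free chips is injured far below customary ng/ml doses, for unknown reasons. Overnight, about 10 pg/ml of each cytokine activates it, 25 pg/ml disrupts most barriers, and 50 to 100 pg/ml causes cell loss. Similar sensitivity in retinal cells is only a suspicion, so test 0, 1, 10, 25, 50 and 100 pg/ml for the full 20 hours, going higher only if needed. Examine each entire membrane live, count nuclei, and choose a dose that raises ICAM-1 without reducing coverage.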